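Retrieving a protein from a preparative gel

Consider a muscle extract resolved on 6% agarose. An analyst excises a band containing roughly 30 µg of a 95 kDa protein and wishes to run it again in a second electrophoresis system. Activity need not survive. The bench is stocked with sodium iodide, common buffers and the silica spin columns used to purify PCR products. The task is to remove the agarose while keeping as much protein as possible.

The procedure used for DNA gives disappointing protein yields, chiefly because protein appears to bind the silica and then resist release. Oxidative crosslinking in the hot solution is a plausible but unproven cause. The essential modification is therefore to include about 1% fresh DTT or β-mercaptoethanol before the gel is melted. Even 2% DTT is inadequate when supplied only in the eluent.

One volume of gel is combined with the reductant, ten volumes of 7.5 M NaI and four of 3.75 M NaCl. The resulting 5 M iodide and 1 M chloride support good binding, and the agarose falls to 0.4%, safely under the 0.8% above which recovery declines. The pH is set just below 5, a minor aid mainly for proteins under 25 kDa.

After the shortest heating that dissolves the gel, the mixture is spun through the column. An absolute ethanol rinse follows, then elution with 0.1% SDS in 20 mM Tris at pH 8. Because the gain is not well quantified, a parallel sample without reductant is a useful check.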